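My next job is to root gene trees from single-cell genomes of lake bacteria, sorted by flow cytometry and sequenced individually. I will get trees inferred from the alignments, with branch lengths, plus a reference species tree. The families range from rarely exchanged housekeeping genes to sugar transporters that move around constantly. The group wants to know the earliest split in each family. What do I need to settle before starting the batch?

My instinct is to run parsimonious reconciliation with cheap transfers for the transporters. That would be backwards: in simulated prokaryotic families, costlier transfer gives better roots even where transfer is rampant. I'll replace the default loss/duplication/transfer costs of 1/2/3 with 1/2/5.

Heavy transfer will still drag roots toward the tips, so the transporters need minimal ancestor deviation (MAD), which picks the most clocklike root. With inferred trees, so do the moderately exchanged families.

Reconciliation's advantage comes from simulations with a correct species tree, so I'll check our reference. If it is trustworthy, the housekeeping genes get 1/2/5, and the mobile families go to MAD.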